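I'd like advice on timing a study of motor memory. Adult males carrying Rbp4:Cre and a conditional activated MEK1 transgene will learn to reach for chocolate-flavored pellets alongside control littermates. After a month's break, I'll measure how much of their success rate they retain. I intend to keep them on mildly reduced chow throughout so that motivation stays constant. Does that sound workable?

Your driver also recombines in liver, and with activated MEK1 the liver is enlarged. Such mice can sicken and die on reduced chow, though the observations are informal and the mechanism unsettled.

Feed freely during the break. On training and retest days, withhold food from both genotypes for the same 2-4 hours before one 5-minute session. They learn on that regimen, but it carries no guarantee of better survival, so follow weight and condition throughout. Retest the healthy animals, and stop the fasts if mutants show illness.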